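In data-augmented occupancy models, the worst R-hat values for species richness come from surveys that miss few or no species, rather than from sparse ones. This happens in JAGS with a Beta(0.001, 1) inclusion prior, for simulated communities fitted without predictors and with all augmented species initially excluded. Near-complete surveys commonly, though not always, give values above 1.5, up to infinity. The usual response is to blame thin data or run longer, but the problem can survive 200,000 samples per chain when only the last 50,000 are kept. Whether keeping more helps is unproven.

The likely explanation is very slow mixing of the binary indicators that include or exclude each unseen species. R-hat may also exaggerate the trouble when richness is nearly constant.

By default, when R-hat for richness stays above 1.1, inspect each chain and check the community-level occupancy and detection parameters separately. Those parameters usually converge. This locates the problem without curing it.

To decide what to report, tabulate richness by chain, adding a chain with the same burn-in that starts with augmented species included. If all chains settle near the observed count with only brief excursions, and the community-level parameters have converged, report the richness distribution with its R-hat. If chains hold different values for long stretches or depend on their starts, report the sticking and distrust the interval. First try summing the indicators out, an unproven remedy, or use a fixed species list if you do not need total richness.

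Allow for the same problem with other priors, samplers or near-complete real surveys. Sparse simulations and at least one incomplete real survey escape these extreme values, but that does not make their estimates reliable. Simulated surveys that miss more than about 15–20% of species give wide, often inflated estimates, as do some real data fitted with predictors. Read such estimates as a sign that species may have been missed, not as a count. Without predictors, at least one real bird survey gives fairly precise underestimates instead.

To limit inflation, use Normal(0, SD 2.25) priors on logit-scale community means and Beta(0.001, 1) on inclusion, in place of SD 31 and Uniform(0, 1). When model assumptions hold, this makes intervals reaching three times the true richness rare, but the huge R-hat values occur under these same priors. Even with these priors and a near-complete survey, richness can be substantially overestimated if the fitted normal distribution of detectability implies too many hard-to-detect species.

If your survey is nearly complete and R-hat is huge, compare differently started chains before running longer, and report the interval only if they agree and the community-level parameters have converged.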